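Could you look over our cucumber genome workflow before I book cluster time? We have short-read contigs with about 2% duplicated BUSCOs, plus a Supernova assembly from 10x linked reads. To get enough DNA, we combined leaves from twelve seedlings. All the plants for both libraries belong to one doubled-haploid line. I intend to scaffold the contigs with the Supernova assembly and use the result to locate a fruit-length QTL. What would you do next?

Rejecting this guide because it came from twelve plants would cost you a new library for no benefit. The concern with such guides arises when they represent different haplotypes separately, as megabubbles exports of heterozygous material do. Scaffolding can then turn alleles into apparent gene duplicates, and the remedy is a single checked pseudo-haplotype from one individual.

Your seedlings all belong to one doubled-haploid line. They are essentially homozygous and genetically identical, so the combined leaves supply just one haplotype. Proceed with your workflow.

1. Export the Supernova assembly in the ordinary pseudohap style and scaffold your contigs with it.
2. Collect the routine statistics, including total length, N50, gap content and BUSCO completeness.
3. Check the joins against linked-read barcodes and your genetic map, and break any that the evidence contradicts.
4. Annotate the scaffolds, place the markers flanking the QTL, and list the genes between them.

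You need neither single-plant resequencing nor a purging step. Treat well-supported duplicate genes in the interval as paralogs and keep them among your candidates.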